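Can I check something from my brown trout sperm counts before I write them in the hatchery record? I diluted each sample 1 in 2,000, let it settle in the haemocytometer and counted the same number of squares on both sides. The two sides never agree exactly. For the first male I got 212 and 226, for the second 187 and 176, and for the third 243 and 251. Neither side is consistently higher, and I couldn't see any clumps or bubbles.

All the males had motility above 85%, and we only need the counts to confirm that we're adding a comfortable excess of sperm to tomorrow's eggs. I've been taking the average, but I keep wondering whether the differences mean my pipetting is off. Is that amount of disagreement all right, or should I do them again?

That amount of disagreement is fine, and you don't need to repeat the counts. Taking the average is right, so record means of 219, 181.5 and 247, along with the dilution and number of squares counted.

Sperm land on the grid at random, so even perfect pipetting gives different counts. At around 200 cells per side, chance alone allows the sides to differ by up to about 40. Yours differ by only 14, 11 and 8, so nothing here suggests a pipetting problem. Each mean has a counting uncertainty of roughly 10%, which is plenty good enough for confirming a comfortable excess.

For future counts, reload the chamber if the difference is more than twice the square root of the two counts added together. With motility above 85%, you can go ahead tomorrow. Just keep the milt chilled in a shallow layer with air above it, and check motility again before use.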